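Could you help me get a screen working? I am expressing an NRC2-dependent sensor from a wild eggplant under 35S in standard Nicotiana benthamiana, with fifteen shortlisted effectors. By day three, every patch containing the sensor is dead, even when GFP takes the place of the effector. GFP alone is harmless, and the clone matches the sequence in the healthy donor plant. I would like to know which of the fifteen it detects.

Most people would reach for a weaker promoter, then abandon the gene if the leaves still died. But your sensor may be activating N. benthamiana's NRC helpers without an effector, and that can persist at lower expression. Test the pairing first.

Put the sensor alone into nrc2/3/4 and wild-type leaves. If the knockout survives, use it from now on, since wild type retains the offending helpers whatever you add.

Clone the wild eggplant's NRCs under 35S and test each in the knockout with and without your sensor, NRC2 first. Some donor helpers may also cause death, so keep only one that stays quiet and still works with a known compatible sensor and effector.

Now deliver sensor, helper and each of the fifteen effectors, starting at OD600 0.2, and score three days later. Run sensor plus helper as your negative control and the known pair plus helper as your positive. True hits should vanish when an unrelated sensor replaces yours. Any claim of protection will need infection of stable transformants.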